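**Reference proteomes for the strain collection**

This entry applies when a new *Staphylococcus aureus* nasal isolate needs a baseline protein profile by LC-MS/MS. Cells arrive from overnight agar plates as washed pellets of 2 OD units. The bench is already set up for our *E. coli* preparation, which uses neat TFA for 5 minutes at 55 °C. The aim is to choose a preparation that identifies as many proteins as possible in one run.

1. Start with bead-beating, because TFA may sacrifice well over half the peptide identifications. Use buffered 8 M urea, 0.1 mm silica and three 45-second bursts at 6.5 m/s, separated by 90 seconds.
2. Never approve lysis from killing or protein yield, because both can look fine when coverage is poor.
3. Before substituting TFA, compare both methods in triplicate from one culture, since evidence across strains is lacking. Match peptide loads and acquisition, and disable match-between-runs, which masks losses.
4. Accept TFA only if peptide identifications are comparable, because depth is the goal.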